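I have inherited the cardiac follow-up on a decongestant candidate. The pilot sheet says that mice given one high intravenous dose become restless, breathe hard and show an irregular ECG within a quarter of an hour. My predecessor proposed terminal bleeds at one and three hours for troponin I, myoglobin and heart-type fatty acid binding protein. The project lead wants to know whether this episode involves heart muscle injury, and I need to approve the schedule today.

My first question is whether the markers could come and go while nobody is sampling. That happens when a single dose leaves mice looking well for days. An early bleed can then precede the damage, and a bleed during illness can come after the leakage has ended. With that history I would choose about 24 and 48 hours.

These mice, though, are visibly affected within fifteen minutes, and the ECG already points to the heart. There is no quiet stretch for me to search. Sampling at one and three hours suits a rapid injury, and waiting a day could lose a short-lived rise. I will approve the schedule as written.

Each time point gets a vehicle group, handled and bled identically, without cardiac puncture. I will lean on troponin, since restless mice could release the other two markers from skeletal muscle.

Marker timing is not consistent from lab to lab, so I will compare the two collections to check whether our values are rising or falling. If both are negative, I will report that no rise was detected at one or three hours.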